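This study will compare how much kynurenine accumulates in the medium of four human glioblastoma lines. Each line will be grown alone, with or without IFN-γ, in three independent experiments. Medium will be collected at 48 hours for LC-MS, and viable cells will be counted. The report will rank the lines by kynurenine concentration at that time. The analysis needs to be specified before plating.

Kynurenine alone will be quantified against a standard curve with an isotope-labeled internal standard. Later readings and a conversion block become necessary when a cellular response is being attributed to kynurenine, as in mouse M2 macrophages, which respond slowly and only after metabolizing it. Here the endpoint is the amount of kynurenine itself, and any onward metabolism is already reflected in net accumulation. We will subtract cell-free medium values, report concentrations alongside values per viable cell, treat independent experiments as replicates, and rank the lines from the planned 48-hour measurement.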